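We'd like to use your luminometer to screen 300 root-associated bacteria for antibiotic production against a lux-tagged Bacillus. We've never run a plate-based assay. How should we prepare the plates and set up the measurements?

I'd grow the isolates on agar in 96-well plates, add the reporter on top in broth, and look for loss of light. Pilot one plate first, then allow eight to ten for duplicates.

1. Pipette 100 µl of molten agar per well into sterile black plates, which limit stray light, avoiding bubbles. Half-strength tryptic soy agar is a reasonable start.
2. Inoculate with 2 µl of each isolate. On every plate, reserve wells for blanks, reporter alone, a non-producer, and a known producer or an antibiotic your reporter is sensitive to.
3. Incubate for two days, or up to seven for slow producers, at 25 to 28 °C in a humid box to limit edge drying.
4. Dilute an exponential reporter culture to about 5 × 10^5 CFU/ml in fresh broth, add 100 µl per well, and incubate humidified at 30 °C. Avoid agar overlays, where poorly diffusing antibiotics can leave a glowing rim of survivors that hides a hit.
5. Read from the top, without a filter, for 0.5 to 1 second per well at fixed gain. A complete lux operon needs no substrate. Read at 24 and 48 hours. Check in the pilot that your Bacillus stays well above background that long with non-producers, and read earlier if not.
6. Shortlist wells at or below the blank mean plus four blank standard deviations in both replicates. This misses weak producers, but partial dimming is unreliable.

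Confirm hits by inhibition zones, since competition for nutrients or oxygen also dims the reporter. If isolates overrun the wells, test filtered culture supernatants instead. Freeze a glycerol master plate in the same layout so hits are easy to retrieve.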